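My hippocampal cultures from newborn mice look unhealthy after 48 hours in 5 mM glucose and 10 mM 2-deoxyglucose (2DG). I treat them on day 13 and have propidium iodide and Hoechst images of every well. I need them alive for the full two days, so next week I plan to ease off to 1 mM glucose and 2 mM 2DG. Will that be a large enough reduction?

Your reduction also removes four fifths of the glucose, so expect more death. A constant 1:2 ratio does not hold toxicity constant, and even glucose levels that neurons tolerate alone can fail them once 2DG competes.

Go up to 10 mM glucose with 20 mM 2DG, where survival can match controls. Run your current mixture alongside, giving each a glucose-matched control with mannitol instead of 2DG. Compare the propidium iodide-positive fraction of Hoechst-stained nuclei at 48 hours. Evidence for any exact cutoff is slim, so confirm your choice in independent cultures.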